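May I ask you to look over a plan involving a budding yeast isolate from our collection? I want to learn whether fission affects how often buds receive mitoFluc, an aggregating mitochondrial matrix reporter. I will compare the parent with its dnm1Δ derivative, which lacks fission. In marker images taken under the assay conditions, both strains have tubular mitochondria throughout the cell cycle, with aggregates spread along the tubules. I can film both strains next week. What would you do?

The usual approach is to compare the fission mutant directly with its parent, and its weakness is that the deletion can also turn mitochondria into nets. This happens in BY4741 yeast, where dnm1Δ leaves mitoFluc aggregates mainly in nets and fewer buds inherit them. There you would add a tubular strain that also lacks the fusion gene FZO1, which passes aggregates on more often than wild type.

Your mutant's mitochondria are already tubular under the conditions you will use. Nets therefore cannot confound the comparison, and the single deletion is the right strain.

Grow parent and mutant side by side, with the same reporter expression conditions, and follow each bud until it separates. Record the mother's aggregate count and whether the bud receives any. For each strain, divide the number of receiving buds by the number of all buds followed. Then compare cells with similar aggregate counts to see whether number accounts for any difference.

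Film the pair next week, and report the outcome as the effect of deleting DNM1 in your isolate.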